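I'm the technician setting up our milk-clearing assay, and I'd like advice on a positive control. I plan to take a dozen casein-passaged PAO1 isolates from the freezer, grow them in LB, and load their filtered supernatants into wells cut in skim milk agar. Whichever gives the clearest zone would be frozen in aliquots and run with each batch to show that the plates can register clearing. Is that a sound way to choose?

Yes. Halos mislead when they are used to decide that a casein-passaged isolate cooperates or can feed itself on protein, because rpoS mutants clear milk normally while failing on both counts. Your supernatant only has to clear milk, which is exactly what you are measuring, and one from an rpoS mutant would serve perfectly well.

Load equal volumes, include a well of sterile LB, and check that the best candidate still works after freezing and thawing. Then aliquot the supernatant that gives the sharpest, most repeatable zone and use it as your control.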